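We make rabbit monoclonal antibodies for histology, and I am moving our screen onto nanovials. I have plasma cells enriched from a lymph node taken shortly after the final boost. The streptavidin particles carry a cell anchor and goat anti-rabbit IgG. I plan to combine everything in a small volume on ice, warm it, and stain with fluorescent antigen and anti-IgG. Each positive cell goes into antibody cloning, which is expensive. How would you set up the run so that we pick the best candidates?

What stands out is that your cells are already secreting when they enter a small volume shared with every capture surface. Antigen-specific IgG from one cell can land on another cell's nanovial, and you could pay to clone the wrong antibody. Chilling only slows this release, and captured IgG stays through washes. You need to intercept it in solution.

Begin by clearing dead cells and debris on a density gradient, then wash and chill the cells. For each 250,000 cells in 50 µL, add about 1.4 µg of soluble anti-rabbit IgG in 5 µL, for 25 µg/mL. This must happen before they contact any nanovials. The blocker should be unconjugated, so it cannot bind streptavidin, and should not recognize your coating antibodies.

Transfer the unwashed cells to concentrated nanovials at 1.4 particles per cell, pipetting through the pellet for 30 seconds on ice. Top up with 1 mL of cold, biotin-free medium and let the tube stand on ice for an hour.

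Now remove the blocker, or it will steal the IgG you want to measure. Pour the suspension onto a 20 µm strainer and give it two 1 mL rinses of cold buffer. Turn the strainer over, flush with 2 mL into a tube precoated with buffer, and centrifuge for five minutes at 300 × g and 4 °C.

Add warm, blocker-free medium and rotate at 10 rpm and 37 °C for just 30 minutes, then stain on ice. Longer capture can fill the binding sites and erase the ranking, so extend it only after a time course.

These conditions come from human cells and need checking in rabbit. Run a small tube without blocker alongside. Blocking should bring empty nanovials, and those holding IgM or IgA cells, closer to unexposed nanovials while leaving the bright events intact. Set your sorting gate above those internal negatives.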